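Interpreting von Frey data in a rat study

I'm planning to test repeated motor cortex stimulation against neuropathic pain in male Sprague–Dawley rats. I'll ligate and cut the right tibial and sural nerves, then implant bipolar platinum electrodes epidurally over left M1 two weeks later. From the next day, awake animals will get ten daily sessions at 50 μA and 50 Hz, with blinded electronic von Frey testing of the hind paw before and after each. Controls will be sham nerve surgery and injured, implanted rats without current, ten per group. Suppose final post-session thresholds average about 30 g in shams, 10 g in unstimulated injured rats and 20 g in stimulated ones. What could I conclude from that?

You could conclude that stimulation partly relieves mechanical hypersensitivity, provided the difference holds up against the variation among rats. Injury lowered thresholds by 20 g and stimulation restored 10 g, or about half the deficit.

The unstimulated injured rats share the surgery, implant, handling and recovery time, and blinding guards against tester bias. Motor cortex stimulation could in principle impair paw withdrawal, but 50 μA is a low epidural current and you test after it stops, so that is an unlikely explanation for a doubled threshold.

These values describe relief just after the tenth session. Your pre-session readings will show whether it also persists overnight and accumulates.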